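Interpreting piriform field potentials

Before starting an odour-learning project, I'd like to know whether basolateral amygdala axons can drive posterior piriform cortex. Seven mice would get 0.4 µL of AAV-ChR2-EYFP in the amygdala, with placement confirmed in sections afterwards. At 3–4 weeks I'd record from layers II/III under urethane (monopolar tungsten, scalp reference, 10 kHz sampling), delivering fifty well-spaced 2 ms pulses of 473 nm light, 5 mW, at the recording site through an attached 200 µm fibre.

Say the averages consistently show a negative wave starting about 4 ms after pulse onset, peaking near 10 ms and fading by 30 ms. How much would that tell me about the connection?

The timing is the most informative feature. A 4 ms delay fits ChR2 bringing axons to threshold, followed by transmitter release, and a negativity peaking at 10 ms and fading by 30 ms fits a local excitatory synaptic current.

Could light on the tungsten produce this? A photoelectric artefact begins essentially with the pulse and relaxes afterwards, whereas your wave starts 2 ms after the light goes off and grows for another 6 ms. Heating would also be greatest at the end of the pulse, and 10 µJ gives at most a few tenths of a degree, as a rough estimate. Neither explains the wave. A volley in the axons themselves would be earlier and briefer.

With expression confirmed in the basolateral amygdala, you would have good evidence that its axons provide functional excitatory input to posterior piriform cortex. The onset is consistent with a direct connection, with local circuits possibly contributing later, and that is a sound basis for your learning project.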